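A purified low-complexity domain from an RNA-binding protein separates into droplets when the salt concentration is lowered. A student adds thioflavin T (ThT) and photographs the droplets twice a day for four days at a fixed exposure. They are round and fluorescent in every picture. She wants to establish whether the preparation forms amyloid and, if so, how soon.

These pictures cannot settle the question. Fresh droplets already stain, and they can remain round and look equally bright while the sample forms amyloid. Waiting for brightening may therefore miss conversion entirely.

Instead, record whole-sample ThT fluorescence from mixing until it plateaus, and subtract a dye blank. For curves rising clearly above drift, calculate f(t) = (F(t) − F0)/(Fplateau − F0), where F0 is the fresh-droplet signal. Report the time at which f = 0.5. Call conversion when electron microscopy also shows unbranched fibrils that were absent from the fresh sample.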